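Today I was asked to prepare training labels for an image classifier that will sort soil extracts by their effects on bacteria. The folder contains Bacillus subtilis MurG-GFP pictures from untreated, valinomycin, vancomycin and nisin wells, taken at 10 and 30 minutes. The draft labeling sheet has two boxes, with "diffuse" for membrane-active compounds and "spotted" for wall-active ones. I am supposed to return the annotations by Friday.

Those boxes would file valinomycin under wall activity. Depolarization gathers fluid membrane domains, and MurG stays with them, so all three drugs give large foci. I need to label whatever fluorescence is left over.

I will annotate large foci, small foci and cytosolic signal independently. I expect small foci to persist with valinomycin and vanish with vancomycin, while nisin should brighten the cytosol. I will keep the times separate because valinomycin's small foci dwindle. With only one drug per class, I must verify these patterns here and send hits for depolarization and MreB movement assays.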